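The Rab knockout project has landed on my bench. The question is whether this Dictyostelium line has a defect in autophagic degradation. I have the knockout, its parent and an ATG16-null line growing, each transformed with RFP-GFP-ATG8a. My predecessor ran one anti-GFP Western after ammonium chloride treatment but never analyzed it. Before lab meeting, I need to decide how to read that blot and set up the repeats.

The bands arise when autophagy delivers the reporter to lysosomes, where ATG8a is digested more readily than the tightly folded fluorophores. With two fluorophores in a row, the surviving piece can be RFP-GFP, still joined. My habit would be to look for free GFP, but there may be none even in the parent. That would make all three strains look alike and hide any Rab defect. The joined pair is therefore the product I expect to score.

For the repeats, I'll give each strain two treatments of 100 mM NH4Cl, two hours apiece, to slow digestion enough for product to collect. Untreated cells will run alongside. I'll predict the masses from our construct and its linkers, and retain everything between 20 and 100 kDa.

Next I'll assign the bands. Intact reporter, around 70 kDa, should be recognized by GFP, RFP and ATG8a antibodies, if I can borrow the last. The pair, around 54 kDa, should be recognized by only the first two. It should also be weaker in ATG16-null cells, although their remaining autolysosomes may leave a little.

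On the anti-GFP blot, I'll subtract background and compute:

Fraction cleaved = 54 kDa signal / (54 kDa signal + 70 kDa signal).

Then I'll look at 27 kDa. An empty position doesn't mean the assay failed. If there is a band and my controls tie it to autophagy, it goes into both the top and bottom of the fraction. I need to look because the joined product is established for only one construct and treatment, and our linker could behave differently.

Finally, I'll image treated live cells and divide red-only puncta by the total of red-only and yellow ones. If both measures are repeatedly lower in the Rab knockout than in its identically treated parent, I'll report a relative defect. They needn't drop equally, and neither gives me an absolute rate.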